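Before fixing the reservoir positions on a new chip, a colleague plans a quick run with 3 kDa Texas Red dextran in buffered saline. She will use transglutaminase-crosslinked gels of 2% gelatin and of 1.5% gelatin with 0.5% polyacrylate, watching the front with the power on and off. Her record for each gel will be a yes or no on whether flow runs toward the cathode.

A dye front shifts as electro-osmotic flow carries dextran through the network. Large dextrans travel slower than small ones in gelatin and faster in the blend, so a small tracer can underestimate a large solute's between-gel ratio about threefold. Labs report mixed results there, so check both sizes together before transferring any ratio.

She, however, is recording only direction. Size alters a dextran's speed in these gels without changing which way it goes, so one size is enough. She should proceed as planned.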